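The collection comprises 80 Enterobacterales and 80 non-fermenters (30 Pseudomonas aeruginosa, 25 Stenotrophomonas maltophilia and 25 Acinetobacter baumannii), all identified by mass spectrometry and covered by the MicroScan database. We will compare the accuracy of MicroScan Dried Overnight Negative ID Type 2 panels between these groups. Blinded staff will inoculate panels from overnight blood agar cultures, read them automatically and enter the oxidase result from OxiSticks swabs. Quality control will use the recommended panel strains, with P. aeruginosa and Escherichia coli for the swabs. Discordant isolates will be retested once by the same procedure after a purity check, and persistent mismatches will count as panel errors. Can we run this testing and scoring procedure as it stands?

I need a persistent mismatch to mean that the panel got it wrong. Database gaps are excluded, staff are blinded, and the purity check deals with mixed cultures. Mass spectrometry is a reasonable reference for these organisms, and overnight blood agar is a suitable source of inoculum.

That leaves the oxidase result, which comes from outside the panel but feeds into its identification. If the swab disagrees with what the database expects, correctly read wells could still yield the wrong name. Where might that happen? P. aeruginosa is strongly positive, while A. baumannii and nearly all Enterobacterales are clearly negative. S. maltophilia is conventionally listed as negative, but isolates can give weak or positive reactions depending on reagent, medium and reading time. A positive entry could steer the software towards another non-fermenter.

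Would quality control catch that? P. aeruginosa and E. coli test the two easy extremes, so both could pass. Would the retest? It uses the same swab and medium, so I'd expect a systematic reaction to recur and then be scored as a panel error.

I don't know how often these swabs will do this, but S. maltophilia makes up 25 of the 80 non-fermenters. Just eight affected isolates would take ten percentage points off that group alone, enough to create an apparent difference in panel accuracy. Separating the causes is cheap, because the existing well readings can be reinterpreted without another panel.

To reinterpret them fairly, though, I need an oxidase value obtained without knowing the answer. Borrowing it from the mass spectrometry name would feed the reference into the test being judged, and would hide failures on strains that are truly oxidase positive. That means measuring it again with another manufacturer's product.

No argument from principle tells me which brand to trust. Experimental results suggest that OxiSticks call some S. maltophilia positive when Bactident oxidase does not, although that knowledge rests on few isolates and the reason is unknown. Testing both on the same overnight culture would show within minutes whether ours behave that way.

So I would not run the procedure as written. Staff, still blinded, will check every swab-positive isolate with Bactident at its stated reading time and record both results. I will specify in advance that the confirmatory reading determines the software entry, so an isolate positive with both stays positive. Where the entry changes, we will recompute the biotype from the original wells. Errors that disappear will be attributed to the oxidase step, and I will compare the groups on the remaining mismatches, with the swab-only accuracy shown alongside.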